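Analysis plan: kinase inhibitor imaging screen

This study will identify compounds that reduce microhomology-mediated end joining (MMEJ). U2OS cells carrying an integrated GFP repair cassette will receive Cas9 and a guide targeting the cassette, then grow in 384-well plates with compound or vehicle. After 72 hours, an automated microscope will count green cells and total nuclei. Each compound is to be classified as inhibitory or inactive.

The natural first analysis is to divide each compound's green fraction by that of vehicle. However, a compound that makes cells fluoresce without Cas9 could offset its own inhibition and be classified as inactive. This bias would survive replicate plates and correction for delivery. We will therefore proceed as follows.

1. **Paired plates.** Every compound and vehicle will also be tested without Cas9, using the same concentration, duration and imaging settings. Apparently inactive compounds must be included, because masked inhibitors would be among them.

2. **Background review.** Before classification, we will compare each compound's change in nuclease-free signal with the Cas9-induced signal in vehicle. Negligible changes permit the ordinary ratio. Appreciable increases will place a compound in a third category, confounded. Subtracted values will be descriptive only, since additivity is uncertain.

3. **Secondary assay.** Confounded compounds will be retested in parental cells with a non-replicating MMEJ plasmid linearized in vitro. Cells will be pretreated for two hours and cotransfected with a marker of another color. Each treatment will have parallel intact-reporter wells to control for expression. Flow cytometry at 24 hours will include confirmation of an unchanged cell cycle.

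4. **Endpoint.** With N denoting positive cell count and I mean intensity, F = (N × I for reporter)/(N × I for marker). Percent repair, 100 × F(cut)/F(intact), will be compared with vehicle.

5. **Assay acceptance.** Polymerase theta knockdown must clearly reduce plasmid repair. Passing this check will not exempt any compound from background review.

6. **Reporting.** Evidence for drug-induced background comes from a single drug and I-SceI reporter line, so we assume no particular frequency in this screen. Secondary hits will be described as supporting chromosomal inhibition without establishing it, because plasmids lack native chromatin, do not replicate, and are read after a shorter exposure.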